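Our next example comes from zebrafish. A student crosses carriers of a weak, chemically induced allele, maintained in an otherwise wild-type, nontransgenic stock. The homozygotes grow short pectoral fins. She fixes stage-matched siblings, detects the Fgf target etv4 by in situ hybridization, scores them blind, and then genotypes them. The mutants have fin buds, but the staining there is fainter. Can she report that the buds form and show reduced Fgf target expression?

A rushed verdict of "marker artifact" would throw away a sound observation. That worry belongs to animals that develop with a reporter transgene, which can leave healthy siblings untouched yet push a weak mutant into a more severe defect. In that situation, you compare mutants with and without the insertion.

But remember her stock. These fish carry no transgene, and the probe reached them only after fixation, so it cannot have changed their fins. She should make the ordinary sibling comparison across clutches and report that buds form with reduced etv4 expression.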